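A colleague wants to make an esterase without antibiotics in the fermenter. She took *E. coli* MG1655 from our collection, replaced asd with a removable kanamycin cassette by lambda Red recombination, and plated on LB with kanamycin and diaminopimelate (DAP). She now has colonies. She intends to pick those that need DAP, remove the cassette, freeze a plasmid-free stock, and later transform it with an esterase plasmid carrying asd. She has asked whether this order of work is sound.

The order is sound. It depends on DAP in the medium keeping the mutant alive until the plasmid arrives, so the thing to check is whether that works in her species. In *Vibrio natriegens* it appears not to, possibly because of poor import, and there a complementing gene should go in before the last chromosomal asd is removed. Her host is *E. coli*, which takes up DAP and whose asd mutants are routinely grown on it. She can carry on as planned.

1. Restreak the candidates to single colonies on kanamycin plates containing DAP at the usual 50 to 100 mg/L.
2. Patch each onto LB with and without DAP. Keep those that grow only with the supplement.
3. Confirm the replacement by PCR with primers outside the homology arms, and sequence the junctions.
4. Cure the recombination plasmid, excise the cassette with Flp recombinase, and cure the Flp plasmid. Include DAP in every plate and broth, because growing cells lyse without it.
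5. Check that the resistance markers are gone, and freeze the plasmid-free stock.
6. Prepare competent cells from a DAP-supplemented culture and introduce the esterase plasmid. Let the cells recover with DAP, wash them, and select on plain LB. A sample given no DNA should produce no colonies.
7. Verify the plasmid, then measure its retention and the esterase activity over as many generations as a production run will take.

A helper plasmid would only add cloning and curing, since the supplement already supports this host. Her frozen stock will also be ready for any other asd plasmid she builds.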